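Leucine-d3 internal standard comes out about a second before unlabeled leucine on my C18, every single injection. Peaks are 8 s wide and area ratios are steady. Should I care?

No, that's the normal deuterium isotope effect. Deuterated compounds interact slightly less strongly with C18 than their unlabeled versions, so they often elute a little earlier. With a consistent one second shift on 8 s peaks and steady area ratios, I'd carry on.

The only way it could matter is if the pair elutes on the edge of a sharp zone of ion suppression, so that one is suppressed more than the other. Your peaks mostly overlap, which makes that unlikely, although leucine does elute early on C18, sometimes close to the salts. If your steady ratios come from QCs in real matrix and those read accurately, you already have good evidence that it's fine.

If you've only run solvent standards, or you're validating the method, do one check. Take about six different samples of your matrix, run each with and without a known leucine addition that roughly doubles the native level, and calculate the recovery of the added amount. Results within about 85-115%, with a CV under 15%, settle it. Should that fail, dilute the extracts five- or tenfold, since leucine usually has signal to spare, or start with less organic to move it away from the void. The fallback is carbon-13 labeled leucine, which coelutes essentially exactly, but I wouldn't buy it for this shift alone.

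In the processing method, give the internal standard its own expected retention time and make sure each peak is integrated in full, because shared boundaries can clip the front of the d3 peak. Isoleucine deserves more attention than the shift does. It has the same mass as leucine, shares the main 132 to 86 transition and usually elutes just ahead of it, so your internal standard can't correct for any overlap. Inject a mix of the two once to confirm that they separate and that the software picks the right peak.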